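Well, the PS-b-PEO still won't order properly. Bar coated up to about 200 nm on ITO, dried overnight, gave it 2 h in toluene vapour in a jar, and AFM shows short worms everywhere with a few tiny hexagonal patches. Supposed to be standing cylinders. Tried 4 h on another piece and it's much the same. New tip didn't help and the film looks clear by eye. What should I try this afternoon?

Try adding water to the anneal. Toluene favours PS, and humidity helps PEO cylinders order and stand up. Since 4 h changed nothing, run these side by side, likeliest first:

1. Put separate vials of toluene and water in the jar for 2 h, keeping the sample raised and free of condensation.
2. In case swelling is insufficient, repeat that in a small, tightly sealed jar at 40 to 50 °C for 1 h. The film should shift colour as it swells. If it doesn't, suspect leaks.
3. Give a 50 nm film the first treatment, since thinner films order more easily.

Open each jar the same way, because drying affects orientation. If you get long, flat cylinders, dry in humid air. If only worms persist, try silicon to check whether ITO roughness is responsible.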